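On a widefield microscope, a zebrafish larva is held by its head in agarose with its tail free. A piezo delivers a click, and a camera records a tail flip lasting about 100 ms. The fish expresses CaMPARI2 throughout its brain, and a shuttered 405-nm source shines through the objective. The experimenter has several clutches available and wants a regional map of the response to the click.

**1. How does a click become a red signal, and when should the shutter therefore open?**

Firing admits calcium, calcium binds the indicator, and violet light permanently turns the bound form from green to red. Readiness to convert develops surprisingly late, probably through continued calcium buildup and a slow change in the protein. Open the shutter for 250 ms, beginning 750 ms after the click, when the tail has long been still. Opening at 250 ms to beat calcium decay gives a dimmer, less repeatable map. Mounting the fish and using an objective do nothing to speed up the indicator. For a narrower time window with smaller fold changes, use 125 ms of light beginning at 625 ms.

**2. How are those exposures turned into a map?**

Measure irradiance at the specimen, taking 12.5-25 s of total light at roughly 1.1 W/cm² as a guide. Spread this over about 100 clicks, because a handful of long exposures is noisier. Leave around 45 s between clicks, and expect some habituation anyway.

Treat control larvae identically, except that their shutter closes just as the click starts. They then share both the light dose and any gradual shift in arousal. Align all brains to an atlas, find the red/green ratio R in each region, and report log2(R / median control R) per region and larva.

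**3. What must be verified on this microscope?**

The delay matters most. The 500-750 ms starting range reflects regional averages from a single line and behavior, and reports from other labs are mixed. Assign about ten larvae each to onsets of 250, 500, 750 and 1,000 ms, then keep the one that enriches preselected regions strongly and reliably.

Auditory and reticulospinal areas should be among the leaders. If they are not, reexamine the onset before turning up the source. Also confirm that the cells of interest are green, especially Mauthner cells, and that the visible flash leaves tail-flip rates equal between groups.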